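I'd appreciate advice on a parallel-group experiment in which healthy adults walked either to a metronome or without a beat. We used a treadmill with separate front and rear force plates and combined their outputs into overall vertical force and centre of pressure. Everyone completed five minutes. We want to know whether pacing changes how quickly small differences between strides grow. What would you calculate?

Calculate short-term divergence exponents, letting each curve set its fitting limits.

Use equal counts of unfiltered strides, splined to 200 points apiece. Embed each signal with its first mutual information minimum as the delay and a dimension checked by false nearest neighbours. Track nearest neighbours from separate cycles, plotting their mean natural log separation, y, until it settles.

Allow about 0.5–0.75 stride for vertical force to bend, 1.5–2 for mediolateral centre of pressure, and more for anteroposterior. That last signal cycles with every step but settles latest, so rhythm is a poor guide. A one-step fit would cover much of the force rise and only an early fragment of the others. Treat these durations as provisional until you have seen your own plots.

With R = max(y) − y(0), take the slope between the first arrivals at y(0) + 0.1R and y(0) + 0.9R. Inspect each fit, as the rule is inappropriate where gradual growth accounts for most of R. Before trusting a group difference, test speed as a covariate and try neighbouring thresholds and curve lengths.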